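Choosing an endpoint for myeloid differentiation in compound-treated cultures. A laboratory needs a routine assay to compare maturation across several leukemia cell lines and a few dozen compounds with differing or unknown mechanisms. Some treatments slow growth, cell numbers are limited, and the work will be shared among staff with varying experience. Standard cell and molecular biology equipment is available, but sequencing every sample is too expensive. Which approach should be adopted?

Adopt plate-based flow cytometry for CD11b with a viability dye, adding CD14 and CD15 to indicate lineage. It needs few cells, is easy to standardize, and measures each live cell, so slower growth does not distort it as it does bulk assays.

1. Seed about 20,000 to 40,000 cells in 200 µL per well, adjusting so that vehicle cultures do not overgrow. Test three or four concentrations in duplicate, with DMSO matched at 0.1% or less, and read at day 4.
2. Include vehicle and a positive control for each line on every plate, such as 1 µM ATRA for NB4 and HL-60, or 100 nM calcitriol for U937 and THP-1.
3. Block Fc receptors, stain with a titrated master mix for 20 to 30 minutes at 4°C, and acquire at least 5,000 live singlets with counting beads. Recover adherent cells with EDTA, as they may be the most mature.
4. Report percentage positive, median fluorescence, viability and live cell count against each line's own vehicle, over three independent experiments. A shared gating template keeps operators consistent.
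5. Include unstained treated cells, because fluorescent compounds and enlarged, arrested cells can look falsely positive.

The main weakness is that CD11b can rise with stress or activation, and some differentiation bypasses it. Confirm hits with blinded scoring of Giemsa-stained cytospins and a functional test such as PMA-stimulated NBT reduction. Morphology is too dependent on the observer for the routine endpoint, while NBT depends on oxidase capacity, which varies among lines. Retest compounds that arrest growth without killing or inducing CD11b at day 6 or 7, including morphology and qPCR.

A small qPCR panel, such as ITGAM, CD14, CEBPE, CYBB and MYC with two validated reference genes, is better when compounds fluoresce strongly or no cytometer is available. Also use it to check negatives when a compound might impair trafficking to the cell surface. In ATRA-treated HL-60, the prenylation inhibitor L-778,123 suppresses surface CD11b, nuclear lobulation and respiratory burst while granulocytic mRNAs still rise, so all three can falsely suggest a block. Other compounds and lines may differ, so if only the mRNAs rise, wash out after a 24-hour exposure and confirm that CD11b and burst develop. Reserve sequencing for the few confirmed hits whose mechanism matters.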